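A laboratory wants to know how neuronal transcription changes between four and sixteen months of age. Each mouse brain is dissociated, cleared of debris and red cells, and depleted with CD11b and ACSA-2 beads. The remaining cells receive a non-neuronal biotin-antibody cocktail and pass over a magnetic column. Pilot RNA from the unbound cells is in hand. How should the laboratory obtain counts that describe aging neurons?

A gene's measured abundance is approximately (1 − f)N + fC, where N and C are its abundances in neuronal and contaminating RNA, and f is the contaminating share. The column passes anything insufficiently labeled, so nothing forces f to zero. For a gene absent from neurons, doubling f doubles the signal without any regulation. Comparing ages directly can therefore mislead.

It follows that contamination must be assessed first. The cocktail can deliver at least 90% neurons, yet some laboratories retain considerable endothelium or oligodendrocytes. Check your own by RT-qPCR for Pecam1, Cldn5 and Olig2 relative to Map2.

Lowering f requires labeling whatever escaped. For endothelium, add 10 µL of CD31 MicroBeads with the 20 µL of anti-biotin beads, incubate for 12 minutes at 2–8°C, and collect the LS column flow-through. For oligodendrocytes, try anti-O4 removal before the cocktail. Support for these fixes is limited, so repeat the markers afterward.

Finally, estimating N requires enough material. Recovery varies more than tenfold, so measure it. If samples provide under about 100 ng of RNA, prepare both ages with the same low-input method.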